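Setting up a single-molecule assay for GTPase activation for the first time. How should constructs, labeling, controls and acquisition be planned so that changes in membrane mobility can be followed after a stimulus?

Use a Halo-tagged GTPase and image the same cells by TIRF before and after stimulation.

1. Tag the N-terminus to preserve prenylation (Arf needs a C-terminal tag, Gα an internal one). Express weakly and confirm activation by pull-down.
2. Start with 10 to 100 pM JF549 ligand for 15 minutes, wash well and aim for 0.1 spots/µm².
3. Include constitutively active, dominant-negative and effector-binding mutants, plus vehicle. Use starved wild-type as your baseline, since dominant-negatives can stall on their exchange factor while inactive. This varies by system, so check mobility against GTP loading.
4. Record 10 to 20 ms frames in 10 second bursts, sampling baseline and several times after stimulation. Fixed cells define immobility.
5. Fit jump distances for each cell's slow fraction, using about 15 cells per condition across three days.

Slowing suggests signaling only if it depends on effector binding. Rehearse with buffer first, because additions often shift focus.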